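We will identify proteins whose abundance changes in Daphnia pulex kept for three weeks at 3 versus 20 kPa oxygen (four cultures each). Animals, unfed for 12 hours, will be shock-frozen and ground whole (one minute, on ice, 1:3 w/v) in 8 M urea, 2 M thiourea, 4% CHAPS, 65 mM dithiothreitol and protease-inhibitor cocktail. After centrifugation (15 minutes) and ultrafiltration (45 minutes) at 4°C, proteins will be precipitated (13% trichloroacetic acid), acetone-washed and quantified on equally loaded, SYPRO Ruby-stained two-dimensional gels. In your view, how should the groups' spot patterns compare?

Three weeks at 3 kPa should strongly induce haemoglobin, but the pattern also depends on whether proteins survive extraction. Grinding whole Daphnia releases abundant gut trypsins and chymotrypsins, and a 12-hour fast clears food without removing those enzymes.

Cold, urea and inhibitors would protect most tissue extracts. Here, however, a concentrated load of robust proteases meets substrates that unfold faster than they do, in buffer diluted by the animals' water, for at least an hour before acid stops digestion. Even slight residual activity would suffice, so substantial cleavage is likely. Identical handling will not cancel it, because more haemoglobin yields more fragments, each resembling a separate induced protein.

I would therefore expect a largely shared pattern, with stronger haemoglobin spots at 3 kPa plus extra induced spots, many of them fragments below the intact subunits' roughly 35 to 40 kDa. Counting spots would overstate how many proteins change. Before committing your samples, compare your method with grinding frozen animals directly into cold TCA/acetone, then redissolving with inhibitors just before focusing. Identify changing spots by mass spectrometry, check their gel masses and peptide coverage against the full sequences, and group fragments under their parent proteins.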